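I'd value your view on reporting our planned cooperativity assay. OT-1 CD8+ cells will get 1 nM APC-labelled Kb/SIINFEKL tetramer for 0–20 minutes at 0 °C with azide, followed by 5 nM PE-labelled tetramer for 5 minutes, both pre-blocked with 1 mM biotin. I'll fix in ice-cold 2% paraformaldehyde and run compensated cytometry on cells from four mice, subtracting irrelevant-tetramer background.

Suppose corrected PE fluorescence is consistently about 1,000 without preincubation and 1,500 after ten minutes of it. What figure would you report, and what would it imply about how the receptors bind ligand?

If receptors bound ligand independently, the first tetramer could only occupy sites, leaving subsequent PE-tetramer binding unchanged or reduced. An increase therefore needs either facilitation or an artefact.

One possible artefact is capture of the second reagent by the first, through vacant streptavidin sites picking up biotinylated MHC. This would have to supply a third of the final PE signal. With both reagents blocked by a vast excess of biotin, and biotin dissociation extremely slow in the cold, that is implausible.

Optical interference is also too small a candidate. APC contributes little to the PE channel, and compensation addresses that contribution. Energy transfer between neighbouring tetramers would run from PE to APC, lowering the PE signal and understating the increase.

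Finally, the extra ten minutes might change the cells independently of ligand. Receptor availability would need to rise by about half, whereas 0 °C and azide largely stop trafficking, and irrelevant-tetramer subtraction accounts for general stickiness. A ten-minute buffer preincubation would be an easy confirmation, but a drift of this size is unlikely.

The figure to report is a 1.5-fold increase in specific PE-tetramer binding, or 50% above the no-preincubation value, after ten minutes. Calculate the ratio for each mouse and show it with the full time course. It supports positive cooperativity, in that engagement of some receptors makes others bind subsequent ligand more readily, consistent with communication within receptor clusters. Because it measures five minutes of multivalent binding, it is neither a Hill coefficient nor a 1.5-fold change in intrinsic affinity, and it does not distinguish conformational coupling from local rearrangement of receptors or CD8.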